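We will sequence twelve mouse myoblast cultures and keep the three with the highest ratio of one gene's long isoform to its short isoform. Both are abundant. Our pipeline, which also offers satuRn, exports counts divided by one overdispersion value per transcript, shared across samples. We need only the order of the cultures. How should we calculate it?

You would be reading isoform balance from rescaled counts, and a rescaling meant for one model can mislead another. Division helps edgeR, limma and DEXSeq, but barely helps DRIMSeq and can worsen satuRn's rankings, possibly by shifting shares. For significance testing, you would give satuRn raw counts, or prefer diffSplice with few replicates, and check the outcome because labs' results are mixed.

To harm you, though, the shift must reorder cultures. Your divisors are shared across samples, so every ratio is multiplied by the same positive constant, which preserves the order.

Use the exported matrix as it is. Divide the long isoform's value by the short one's in each culture, sort, and keep the top three.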